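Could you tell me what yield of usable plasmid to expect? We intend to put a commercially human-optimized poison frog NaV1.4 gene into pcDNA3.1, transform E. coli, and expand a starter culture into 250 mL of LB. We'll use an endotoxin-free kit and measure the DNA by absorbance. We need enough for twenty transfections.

Your measurement counts all DNA alike, after many generations in which a long insert can change. Whenever an insert burdens its host, cells with damaged copies can take over, and rewriting it for better expression need not lift that burden. That is probably why this frog gene rearranges in both native and conventionally optimized forms. You could get plenty of DNA, little of it usable, and waste all twenty transfections.

Budget for a gene designed to be as unlike the original DNA as possible while encoding the same protein. That stabilizes poison frog NaV1.4, although nobody knows how much divergence is enough. Pick the most different codon for each residue, clear out new repeats and promoter-like motifs, and order it without automatic optimization. Count the yield as usable only after digesting and fully sequencing the large preparation itself.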